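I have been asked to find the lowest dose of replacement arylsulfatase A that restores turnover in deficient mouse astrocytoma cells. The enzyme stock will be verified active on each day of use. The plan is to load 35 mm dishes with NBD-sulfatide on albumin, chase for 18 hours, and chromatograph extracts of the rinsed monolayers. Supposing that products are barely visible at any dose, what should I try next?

Dead enzyme would be the obvious suspect, but the daily activity check covers that.

What bothers me is that I would be judging a whole dish from the part that survives rinsing. Whenever a separation sends the thing being counted mainly to the waste side, the total comes out low. Marine ecologists meet this when collecting microbes on filters: the smallest cells slip through with the water and are underrepresented in the census.

My equivalent of that filtrate is the chase medium. The analogy only tells me to look there, but cultured cells given this probe can release most of their fluorescent breakdown products. I could pour away the evidence of correction and conclude that much more enzyme is needed.

So I will measure turnover in the medium. I will pass it over conditioned C18, wash with 4 mM HCl, elute with 1:1 chloroform/methanol, and dry it for thin-layer chromatography beside labelled sulfatide, galactosylceramide and fatty acid. Untreated cells should release almost no product.

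I will also replace albumin with FuGENE HD, which gives three to four times the uptake in this line, probably because negatively charged sulfatide binds the reagent much as DNA does. Each dish will get 5 nmol in 1.5 µL methanol, mixed with 1.5 µL FuGENE HD, for 6 hours before the wash and chase.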